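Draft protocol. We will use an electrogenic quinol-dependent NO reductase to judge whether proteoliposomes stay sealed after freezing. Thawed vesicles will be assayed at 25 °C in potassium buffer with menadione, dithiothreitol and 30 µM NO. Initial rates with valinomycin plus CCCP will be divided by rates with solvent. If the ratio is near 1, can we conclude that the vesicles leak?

Comments. The ratio credits everything the additives do to their advertised job of collapsing gradients. When a reagent also touches something else that feeds the readout, the two effects merge, and opposing ones can cancel. High doses of a cell-cycle inhibitor, for example, can bring proliferation proteins back up while growth stays blocked, probably by reaching related enzymes.

Here the second target is the reductase itself. Uncoupling speeds it up, but valinomycin can directly remove about 30% of its activity, a figure known for only one such enzyme. A true ratio of 1.4 would then read 1.0, and you would discard vesicles that still hold a gradient. NO above roughly 20 µM can flatten the ratio further by preferentially inhibiting uncoupled enzyme. Your result would therefore not establish leakage. Please revise as follows.

1. Assay detergent-solubilised enzyme, where no gradient can form, with solvent, each ionophore and both, using your working concentrations and donor.
2. Uncouple fresh aliquots with a non-inhibitory protonophore alone, starting with about 10 µM CCCP.
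3. Follow separate coupled and uncoupled traces to exhaustion, and compare slopes at the same NO concentration, around 5–10 µM.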